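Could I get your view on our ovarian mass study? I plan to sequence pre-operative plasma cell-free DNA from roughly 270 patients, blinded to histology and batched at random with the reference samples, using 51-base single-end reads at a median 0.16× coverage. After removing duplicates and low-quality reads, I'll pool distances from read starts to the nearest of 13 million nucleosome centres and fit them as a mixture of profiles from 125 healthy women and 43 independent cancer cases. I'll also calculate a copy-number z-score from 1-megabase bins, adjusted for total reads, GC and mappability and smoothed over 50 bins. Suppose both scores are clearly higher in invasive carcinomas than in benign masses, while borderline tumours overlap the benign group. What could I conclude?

Plasma DNA is cut mostly between nucleosomes, so read starts reflect the chromatin of the contributing cells, while bin counts reflect tumour gains and losses. Both scores pool information across the genome, and 0.16× still gives you roughly ten million reads.

Could uneven depth shift the scores? You have about 3,000 reads per megabase, or 150,000 per smoothed window, so counting noise is roughly 0.3%, and still under 0.4% at half the depth. The nucleosome profile also rests on millions of reads, and having fewer leaves its expected shape unchanged. The carcinomas would need to be sequenced to a drastically different depth, which blinded, random batching makes unlikely. With your read-count adjustment as well, depth won't explain a clear separation.

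So I'd conclude that invasive carcinomas produce detectable copy-number and fragmentation changes in pre-operative plasma, consistent with tumour DNA shedding, and that both scores help distinguish them from benign masses in this cohort. Borderline tumours generally shed less and have quieter genomes, so their overlap makes sense, and a low score won't exclude one.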